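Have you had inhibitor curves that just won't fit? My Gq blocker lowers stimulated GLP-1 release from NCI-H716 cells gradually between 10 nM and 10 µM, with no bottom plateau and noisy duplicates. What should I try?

My best bet is that Gq drives only part of your release, leaving a small window buried in noise, with nonspecific effects extending the slope at high doses. YM-254890 and FR900359 should be near maximal by about 1 µM, so distrust further decline above that.

The quickest check is to run the same dilutions against a calcium response to your agonist or carbachol. A clean calcium curve points to the secretion assay. NCI-H716 cells attach loosely, so seed evenly on Matrigel for 48 hours, wash gently and spin supernatants, since stray cells carry plenty of GLP-1. Use four replicates.

If calcium also gives a shallow curve, suspect incomplete equilibration or compound loss. Preincubate for 30 to 60 minutes, keep the blocker present during stimulation, and make fresh serial dilutions in DMSO. If only the top doses misbehave, check viability and precipitation, and match DMSO at 0.1% everywhere.

Next time, use half-log steps from 0.1 nM to 3 µM, because starting at 10 nM may miss the upper plateau too. Include unstimulated wells with and without blocker, and fit three independent runs with the top fixed to stimulated vehicle. If your stimulus includes forskolin/IBMX, test the blocker against that alone. YM-254890 suppresses this response in GLUTag cells, though NCI-H716 may differ. If yours falls too, try 300 nM phorbol ester (PMA) instead, checking that the blocker spares it.

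If there is still no plateau, report percent inhibition at a concentration that abolishes the calcium response instead of forcing an IC50.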